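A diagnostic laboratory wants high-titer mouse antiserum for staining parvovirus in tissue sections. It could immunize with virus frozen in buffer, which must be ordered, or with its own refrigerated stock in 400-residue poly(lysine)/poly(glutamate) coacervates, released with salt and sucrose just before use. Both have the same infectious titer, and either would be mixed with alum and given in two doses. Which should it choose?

The stocks are equal by a test of one function, but they are wanted for another, and one brings its packaging along. Leftover carrier can spare the contacts that an assay requires while blocking those that the next application needs.

Infectious titer shows that the capsid can still enter cells. Raising antiserum depends on exposed antibody epitopes and on how the antigen interacts with the adjuvant. Residual polypeptides might cover the few dominant epitopes or occupy the alum, and the release solution might also interfere. None of these explanations is proven. A laboratory choosing on titer and convenience could nevertheless spend weeks obtaining a weaker serum.

It should order the virus in buffer. Although the evidence is limited, coacervate-derived parvovirus given with alum elicits less IgG even when unheated and fully infectious. The reputation of polycations as adjuvants is no reason to expect a bonus. If the refrigerated stock must be used, first compare it with free virus in a small pilot at matched antigen and alum doses, titrating the sera against native capsids.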